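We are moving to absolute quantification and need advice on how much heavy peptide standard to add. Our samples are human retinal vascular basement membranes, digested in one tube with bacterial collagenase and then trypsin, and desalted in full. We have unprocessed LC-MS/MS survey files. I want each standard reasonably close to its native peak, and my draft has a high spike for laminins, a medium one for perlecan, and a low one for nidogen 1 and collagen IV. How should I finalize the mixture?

First, take collagen IV out of the low tier and plan for it as a major signal. In a complete digest, its chains together should supply around a sixth of matrix area, several times nidogen 1's share. Collagenase hides much of the helix from a tryptic search, but poor coverage can coexist with large peaks. Resistant NC1 domains are the likely, though unconfirmed, source.

Next, search your survey files with trypsin specificity. Divide each matrix protein's area by the matrix total, leaving out cellular contaminants, and multiply by 100. Collagen IV should be prominent, with α1 roughly double α2. If it is faint, examine its NC1 peptides and check for incomplete dissolution before lowering the spike.

Then choose reproducible peptides unique to each chain, looking first within NC1 and avoiding helical regions that collagenase can cut. Titrate each heavy standard into pooled digest until its peak approaches its native partner's.

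Let that titration decide the final amounts. The expected share has only limited support, and a family's signal cannot specify an individual peptide's concentration.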